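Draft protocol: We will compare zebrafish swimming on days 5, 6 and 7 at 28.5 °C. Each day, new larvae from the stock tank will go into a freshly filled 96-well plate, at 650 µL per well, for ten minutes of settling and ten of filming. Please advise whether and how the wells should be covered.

Comments: Tracking across several days in small wells brings evaporation to mind. When one plate stays open throughout, salts concentrate and each refill dilutes them, which may explain the weaker behaviour reported. Such recordings call for optical film and exclusion of bubbled wells.

That cycle needs hours of water loss, however. Your plates last twenty minutes and are never refilled, so ordinary open wells are right.

1. Fill the plate with medium at 28.5 °C, and add one larva per well.
2. Leave it uncovered, and check detection against the video.
3. Let the larvae settle and film them, at the same hour each day.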